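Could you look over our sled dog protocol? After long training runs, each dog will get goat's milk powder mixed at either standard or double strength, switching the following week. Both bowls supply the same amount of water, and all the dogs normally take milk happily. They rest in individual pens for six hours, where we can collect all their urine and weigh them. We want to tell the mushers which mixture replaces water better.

The usual calculation, intake minus urine, treats faecal water as though the dog had kept it. That can favour the double-strength mixture, because carbohydrate that escapes absorption holds water in the bowel. Tolerating milk at rest does not guarantee absorbing a larger dose after a run, and using each dog as its own control cannot remove a loss caused by one mixture.

1. Collect all faeces after both mixtures, separately from urine. Use trays so that liquid stool is not lost.
2. Weigh each stool promptly and dry a sample to find its water fraction. Enter zero if a dog passes nothing.
3. Calculate retained water = water from drink and food − urine − (faecal mass × water fraction) − evaporation. Estimate evaporation, mostly panting, from mass loss unexplained by intake and excreta.
4. Compare mixtures within each dog, show every animal, and have handlers note overnight diarrhoea.

The exercise evidence is thin and comes from people, so do not presume the richer mixture is worse. Your collections will show whether extra faecal water outweighs any urine saved.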